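Read the results hastily, and you might decide that a diseased aorta contains little of one end of the protein versican. But the extract was first purified on a column that grips charged sugar chains. That end is often clipped off, carries no such chains, and washes out early. So a purified sample tells you about whatever could hang on.

Let's take that thought to the animal laboratory.

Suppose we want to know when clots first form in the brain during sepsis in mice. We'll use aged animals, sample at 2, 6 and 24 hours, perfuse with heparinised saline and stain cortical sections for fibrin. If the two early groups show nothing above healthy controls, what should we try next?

Notice that we again wash before we measure, and washing sorts things by their grip. The vessels are our column. Lodged thrombi stay, like the sugar-bearing molecules, while loose coagula could escape like the clipped ends. We might announce that clotting takes a day when it takes hours.

In mouse cerebral malaria, the first coagula are indeed mobile and fleeting. You can watch them on day 3, when perfused sections show little, probably because flushing removes them. Whether sepsis behaves likewise needs checking, with a readout that involves no perfusion. So leave out the heparin, label fibrinogen, and film through thinned skull for 15–45 minutes at both early times, with healthy controls. Then perfuse and section those brains. If only the films show coagula, date onset from the films.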